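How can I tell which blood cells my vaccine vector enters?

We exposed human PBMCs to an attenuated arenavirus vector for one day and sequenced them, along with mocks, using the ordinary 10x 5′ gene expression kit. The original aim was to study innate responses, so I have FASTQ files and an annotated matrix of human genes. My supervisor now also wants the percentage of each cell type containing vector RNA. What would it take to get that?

Best answer: Most people would start over with virus-specific primers, since arenavirus RNA has no poly(A) tail. That wastes usable libraries, because the kit's oligo-dT captures LCMV and Pichinde vector RNA anyway. Expect roughly a third of monocytes to be positive after a day at a multiplicity of one.

Add the NP, GP, L, Z and transgene coding sequences to your human reference as genes, and realign everything. For each donor and cell type, divide cells with any vector count by total cells. Confirm that mocks are negative, and raise the cutoff if exposed lymphocytes or empty droplets show appreciable background.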